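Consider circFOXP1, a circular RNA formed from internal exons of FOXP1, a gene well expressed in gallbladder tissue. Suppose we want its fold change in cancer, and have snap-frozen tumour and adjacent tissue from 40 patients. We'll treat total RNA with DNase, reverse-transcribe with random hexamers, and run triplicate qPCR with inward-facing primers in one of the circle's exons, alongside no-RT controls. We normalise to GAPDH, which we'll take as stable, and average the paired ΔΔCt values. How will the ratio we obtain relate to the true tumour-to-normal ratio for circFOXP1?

I'll picture myself as the circle. I am spliced from FOXP1 pre-mRNA and share the cell with linear FOXP1 messages carrying the same exons. Snap-freezing preserves us both, and DNase removes the gene but leaves us intact. Random hexamers then copy us both into cDNA. When inward-facing primers land within one of my exons, they find exactly the same sequence in the linear copies. My only distinguishing feature, the back-splice junction, is never examined, and the no-RT controls stay clean because both signals come from RNA.

How much linear message would it take to matter? Even an equal amount would substantially blur my change, and for a well-expressed host gene the linear form probably outnumbers me considerably. In each pair, the measured ratio is approximately the average of the circular and linear fold changes, weighted by their shares of the signal in normal tissue. As a rough illustration, if I make up 5% and rise fourfold while the linear RNA stays constant, the assay reads 1.15. If the linear RNA halves instead, it reads about 0.68, and I appear to fall.

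I also wonder about template switching, which can forge an apparent junction from linear RNA. That is usually rare and is irrelevant to these primers, which amplify ordinary linear cDNA anyway.

So I expect the ratio to track total FOXP1 RNA containing that exon, probably mostly linear. It will match the circle's true ratio only if both forms change alike or the circle dominates, and it could point the wrong way. I'd use divergent primers amplifying across the back-splice junction, which can be run on the same hexamer-primed cDNA. I'd confirm the product by Sanger sequencing and RNase R resistance in a few samples, and measure linear FOXP1 separately using exons outside the circle.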